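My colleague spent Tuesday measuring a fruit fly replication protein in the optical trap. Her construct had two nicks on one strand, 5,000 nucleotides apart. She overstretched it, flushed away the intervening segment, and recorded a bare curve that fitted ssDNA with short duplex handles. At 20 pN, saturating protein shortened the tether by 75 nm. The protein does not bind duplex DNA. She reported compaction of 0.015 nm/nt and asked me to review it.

Data like these arise when a force clamp moves the beads to keep tension constant as protein binds, so anything that reduces extension registers as shortening. With an overstretched duplex whose peeled strand is still attached, that can include protein tying the strands together. Each then bears half the force F, and the extension x falls by x(F) − x(F/2) without any compaction.

Her preparation flushed away the segment between the nicks before protein arrived. The region she measured therefore has only one strand, which carries the full 20 pN throughout. No load-sharing correction or further substrate is needed.

I checked the analysis in the ordinary way. The handles bind no protein and stay at constant force, so their extension cancels in the difference. The correct denominator is the 5,000 exposed nucleotides, and 75/5,000 gives 0.015 nm/nt. Binding was saturated, so this describes the coated strand.

Her conclusion stands. She should quote the force and buffer alongside the value, because compaction generally becomes smaller as tension rises.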